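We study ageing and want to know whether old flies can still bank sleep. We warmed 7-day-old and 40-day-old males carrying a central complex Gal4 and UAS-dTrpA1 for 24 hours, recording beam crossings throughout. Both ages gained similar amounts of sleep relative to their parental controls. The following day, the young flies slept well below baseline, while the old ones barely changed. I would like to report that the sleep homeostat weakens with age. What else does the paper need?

A quick write-up could blame an ageing homeostat for a change in the ventral nerve cord. Brain drivers often label cord neurons too, and sleep during heating can depend on different cells from the decrease afterwards. This has little testing behind it and needs checking in your line.

At both ages, compare your genotype with one that also carries tsh-Gal80 to block cord expression. Include driver-only and effector-only males with and without Gal80. Using a GFP reporter and fixed imaging settings, verify that the cord goes dark while the brain target remains labelled. Keep your lighting, and record everyone together at 22°C, for 24 hours at 29°C, and through a whole recovery day.

Calculate (experimental sleep − its baseline) − (control sleep − its baseline) separately for heating and recovery, then test Gal80's influence on each.

If young flies still gain as much sleep but lose the decrease, your age difference concerns a response requiring tsh-expressing cells, so drop the homeostat claim. If both phases survive, that claim remains a candidate. Losing both means neither belongs to the brain target alone.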